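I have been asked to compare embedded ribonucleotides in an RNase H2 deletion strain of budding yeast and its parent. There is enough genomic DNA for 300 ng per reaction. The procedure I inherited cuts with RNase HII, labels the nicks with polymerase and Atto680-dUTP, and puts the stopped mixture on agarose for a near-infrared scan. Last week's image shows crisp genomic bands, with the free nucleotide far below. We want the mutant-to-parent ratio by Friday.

The first thing I need is a P30 gel-filtration spin column for every tube. Some Atto680-dUTP batches carry fluorescent impurities that run with genomic DNA, so those crisp bands could include dye that was never incorporated. I would be measuring true signal plus background, which pulls the ratio toward one. A dye standard curve would just convert the inflated intensity into an inflated amount. Last week's intensities are upper bounds, and I will repeat the run.

Atto680 suits 100–500 ng, so I can keep it. Below 100 ng I would use CF680R-dUTP, which gives over ten times the signal but consistently needs cleanup.

For each strain, I will digest and label in one tube, with a matched tube lacking RNase HII. I also need no-polymerase and no-DNA controls containing the full amount of dye. Once stopped, they all go through columns, which hold back small molecules and let DNA pass.

I don't know how much background our batch contributes, so I will also load unpurified duplicates of the controls. A genomic-position band without DNA means comigrating impurities, and the no-polymerase lane also catches anything sticking to DNA. If the purified controls aren't nearly blank, I will purify again. I can drop the columns only if the unpurified controls are negligible beside my weakest sample, and a new batch needs a new check.

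Recovery varies, so I will measure DNA after cleanup. With dye standards on the same gel, I can calculate:

Dye per µg = (sample intensity − no-polymerase intensity) / (calibration slope × µg DNA in the band).

Subtracting the value without RNase HII removes preexisting nicks. To check linearity, I will mix mutant and parent DNA in several proportions, always totaling 300 ng. One nick can receive several labels, and I have no standard of known nick density, so Friday's figure will show relative values.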